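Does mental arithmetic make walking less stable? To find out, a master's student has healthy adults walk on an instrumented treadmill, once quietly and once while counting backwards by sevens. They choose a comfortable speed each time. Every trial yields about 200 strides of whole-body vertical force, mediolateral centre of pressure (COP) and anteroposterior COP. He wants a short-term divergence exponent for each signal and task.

**1. How should he set the fitting interval, the choice that matters most?**

He should set it from each curve's height. After plotting mean log separation y(t) until it levels off, he calculates R = max(y) − y(0). He then fits a line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. With time in strides, the gradient is the exponent per stride. Measuring upward from y(0) removes the offset introduced by measurement units.

**2. Why not simply use the first stride throughout?**

The steep phase ends after about 0.5–0.75 stride in vertical force, but takes 1.5–2 strides in mediolateral COP and even longer in anteroposterior COP. A single stride thus takes in plateau for force while missing much of both COP rises. Scaling the window to waveform period also fails: anteroposterior COP cycles with every step, yet such a guess can be fourfold or more too early. Slow wandering along the belt might explain this, but that is untested. The timings themselves are approximate visual readings, which he should verify on his own curves.

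**3. What must he do before and after fitting?**

Beforehand, he takes 150 unfiltered strides from every trial and spline-resamples them to 200 points per stride. He embeds each signal with a delay from its first mutual information minimum and a dimension checked by false nearest neighbours, typically five. He pairs each point with its closest neighbour from another cycle and averages the natural logs of their later separations to obtain y(t).

Afterwards, he overlays the lines to check that they span the steep phase, abandoning the rule if a prolonged gentle rise dominates. Because its reliability advantage is unproven, he repeats the task comparison with slightly altered thresholds and curve lengths. He tests speed as a covariate, since slowing down while counting could conceal an effect, and adds step or stride fits for comparison with the literature.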